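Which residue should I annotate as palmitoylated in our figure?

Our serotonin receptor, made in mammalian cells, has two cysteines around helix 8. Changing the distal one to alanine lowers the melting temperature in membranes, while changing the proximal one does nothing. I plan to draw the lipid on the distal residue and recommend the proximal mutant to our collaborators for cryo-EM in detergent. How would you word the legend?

Best answer: Hold off on both the legend and the recommendation, because those melts support neither. A receptor can lose its palmitate with no visible penalty in a bilayer and then decay rapidly once purified. A neighboring substitution can hurt in membranes yet cost almost nothing in micelles. Your assignment could be backwards.

For the legend, digest wild type and both mutants with trypsin and/or chymotrypsin, leaving out reduction and alkylation to protect the thioester. Use tandem mass spectrometry to find a cysteine carrying an extra 238.23 Da, and confirm that the signal disappears in the corresponding mutant. If you detect nothing, write "site undetermined," since this modification is easily lost.

For the recommendation, purify all three into the cryo-EM detergent with identical ligand and cholesteryl hemisuccinate. Warm them near 40 °C, chill aliquots at intervals, and divide each background-subtracted activity by its starting value. Send the mutant that lasts longest, after checking it under your collaborators' handling conditions. How often rankings reverse is unknown, but this will tell you whether yours do.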